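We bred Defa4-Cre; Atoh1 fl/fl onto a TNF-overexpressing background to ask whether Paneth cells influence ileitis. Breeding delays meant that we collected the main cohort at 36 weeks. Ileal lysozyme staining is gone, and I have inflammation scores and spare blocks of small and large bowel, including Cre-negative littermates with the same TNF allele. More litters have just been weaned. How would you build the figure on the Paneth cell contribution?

Begin with a census of the epithelium, because your 36-week mice probably lack much more than Paneth cells. As this cross ages, goblet and enteroendocrine cells, which also depend on Atoh1, disappear from the small intestine. Colonic secretory cells persist. A changed ileitis score could therefore reflect lost mucus or hormones.

Cut the spare blocks for MUC2, chromogranin A and DCLK1, with each mouse's colon showing that the stains worked. Count positive cells per crypt-villus unit against the TNF littermates, which helps separate the deletion from the effects of inflammation. Give tuft cells their own panel, as ileal ones may persist without Atoh1.

If depletion is broad, label this cohort as small intestinal secretory cell loss with the colon spared. For the Paneth question, collect the new litters at six to ten weeks and verify that their other lineages remain. The onset is not established and the evidence is only qualitative, so youth alone is insufficient. Support any Paneth-specific conclusion with Cre-activated DTA ablation, which should leave no mutant clones.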